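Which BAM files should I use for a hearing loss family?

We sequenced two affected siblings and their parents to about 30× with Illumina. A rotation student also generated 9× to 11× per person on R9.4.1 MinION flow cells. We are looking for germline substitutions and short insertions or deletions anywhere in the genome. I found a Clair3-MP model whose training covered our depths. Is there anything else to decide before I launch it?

Use just the Illumina BAMs, with ordinary Clair3. Matching the training depths does not stop shallow Nanopore reads from confusing good calls, especially indels in homopolymers and tandem repeats. Including them could leave you with around three times the error. They become worthwhile near 30×, for SNPs or duplicated genes. Not every lab sees the same pattern, so test it. Downsample a truth sample outside the training set to your coverage, run both callers, and compare 1 − F1 separately for SNPs and indels. Combine only if that error shrinks.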